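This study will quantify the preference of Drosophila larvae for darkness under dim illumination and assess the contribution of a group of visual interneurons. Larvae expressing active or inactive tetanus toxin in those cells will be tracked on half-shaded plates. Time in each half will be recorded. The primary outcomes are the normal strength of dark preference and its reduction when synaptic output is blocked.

Normal preference will be estimated from concurrently tested, background-matched larvae carrying UAS-TNT and the driver's empty landing site, which express neither toxin. Inactive toxin can itself weaken behavior, so that group may score between normal and silenced larvae.

Each plate will be scored as (dark time − light time)/total time. All three pairwise differences will receive Tukey confidence intervals. Only the inactive-minus-active difference will be attributed to synaptic block, assuming comparable expression. Should the non-expressing cross fail, the inactive-toxin score will be reported as a possible underestimate of normal preference.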